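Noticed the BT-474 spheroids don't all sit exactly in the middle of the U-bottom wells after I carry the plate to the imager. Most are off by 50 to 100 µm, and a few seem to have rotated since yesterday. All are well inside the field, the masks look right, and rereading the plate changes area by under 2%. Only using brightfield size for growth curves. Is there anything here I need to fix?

No, there's nothing to fix. Spheroids sit unattached in U-bottom wells, so a little sliding and rolling when you carry the plate is normal, and 50 to 100 µm is a small shift.

Position would matter if it pushed a spheroid out of the field, out of focus or into a shadow that confused the segmentation. Your masks look right and rereading changes area by under 2%, which corresponds to about 1% in diameter or 3% in estimated volume. That's small next to the growth you'll be measuring over several days. Rotation can slightly change the projected area of an irregular spheroid, but BT-474 usually forms compact, round ones, so it should contribute very little.

Keep the same handling and imaging settings and carry on with your growth curves. There's no need to spin the plate or recenter anything.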